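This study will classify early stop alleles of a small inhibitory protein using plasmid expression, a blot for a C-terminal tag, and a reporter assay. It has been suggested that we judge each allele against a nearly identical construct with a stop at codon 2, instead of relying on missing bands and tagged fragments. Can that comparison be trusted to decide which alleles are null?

Without it, an active allele can be scored as null. Plasmid-borne Puumala virus NSs stopped at codon 21 retains full inhibition despite absent bands and an inactive tagged fragment, though our protein need not do likewise. The comparison is sound for the activity and conditions assayed, provided the control makes nothing, so we will blot it for downstream initiation. Each exact allele, unfused and with downstream sequence retained, will run beside that control, wild type and empty vector in independent repeats. Only alleles matching the codon 2 control will be scored null.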